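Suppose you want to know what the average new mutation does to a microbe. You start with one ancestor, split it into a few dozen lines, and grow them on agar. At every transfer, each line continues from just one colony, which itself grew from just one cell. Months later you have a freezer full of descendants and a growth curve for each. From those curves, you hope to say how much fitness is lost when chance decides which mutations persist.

Most of you would choose a colony at random and poke its middle. But think about who lives there. Those cells are starving, which probably rewards endurance, while life at the edge rewards speed. Poke the middle for months and you breed slow, stress-tolerant lines, so mutation looks too harmful. Switch to the edge and it looks too mild. Your toothpick is doing the selecting.

So take everything. Put a dot on the plate before you inoculate it. Always at the same colony age, scoop up the entire isolated colony closest to that dot, edge and all. Vortex it in a milliliter of sterile phosphate-buffered saline until the clumps are gone, and plate straight away, diluted enough to give separate colonies. Now every living cell holds one lottery ticket.

Every so often, count the viable cells in that suspension. The base-two logarithm of the total gives your approximate generations per transfer, and you report fitness loss per generation.

I have two cautions. Fast mutants still earn extra tickets while the colony grows. And the evidence on position is narrow, so to learn how much it matters in your microbe, carry center, edge and mixed lines side by side.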